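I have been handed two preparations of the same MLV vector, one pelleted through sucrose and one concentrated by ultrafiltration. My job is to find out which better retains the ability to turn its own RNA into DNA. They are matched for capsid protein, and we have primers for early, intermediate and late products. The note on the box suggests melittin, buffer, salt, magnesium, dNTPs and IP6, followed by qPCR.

If I rushed ahead, I could conclude that both procedures ruin the particles, when the fault would lie in my mix. It has no ribonucleotides, and permeabilized MLV needs them at millimolar levels to make long DNA efficiently.

Could I just use more IP6? That would preserve more cores but rescue little synthesis. GTP or UTP alone would mislead me in the same way. Only ATP or CTP, at 6.7 mM, works singly, and nobody knows why. I will use all four at full strength, since even a fivefold dilution is badly limiting.

First I will make a 2x mix from neutralized nucleotide stocks, with 13.4 mM ATP, 3.5 mM GTP, 1.4 mM UTP and 0.36 mM CTP. It also gets 104 µM dATP, 120 µM dCTP, 92 µM dGTP, 160 µM dTTP, 50 mM Tris at pH 7.4, 150 mM NaCl, 6.6 mM MgCl₂, 80 µM IP6 and 12.5 µg/mL melittin. I am tempted to add magnesium to offset chelation, but the recipe works with nucleotides in excess, so I will leave it.

Next I will remove plasmid with DNase and inactivate the enzyme so that it cannot destroy my product. Each tube gets 10 µL of mix, 8 µL of particles and 2 µL of water, then 10 hours at 37 °C. Going longer would call for a time course, as early and intermediate products can decline.

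Afterward I will column-purify the DNA, quantify all three stages, and confirm long products by endpoint PCR. I will rank the preparations on DNA made.

My controls will separately lack ribonucleotides, IP6, melittin and dNTPs, and one more will contain AZT triphosphate. Each should lower the signal markedly. I especially want the first, because the requirement comes from a single MLV buffer system and I should see it hold in my hands.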